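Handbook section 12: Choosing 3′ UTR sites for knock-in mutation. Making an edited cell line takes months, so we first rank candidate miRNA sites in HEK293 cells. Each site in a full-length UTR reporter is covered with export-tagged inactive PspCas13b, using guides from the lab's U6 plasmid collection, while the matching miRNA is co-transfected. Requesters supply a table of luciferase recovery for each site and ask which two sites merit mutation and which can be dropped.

A shortlist taken straight from that table may discard functional sites. U6 guides are largely retained in the nucleus, even when Cas13b is cytoplasmic, so little recovery can mean that the site was never adequately covered. Repeat the measurement with capped, exported U1 guides before ranking anything.

1. **Move every spacer behind the human U1 promoter, about 400 bp.** This change matters most because it supplies guide where miRNAs act. Existing spacers can be reused.
2. **Start the transcript with adenosine.** Guanosine is less effective, and pyrimidines give scattered starts.
3. **Replace the full snRNA body with a 30-nucleotide spacer followed by the direct repeat.** Exclude stem-loop 4 and the Sm site, because the latter drives nuclear re-import.
4. **Retain about ten nucleotides of native downstream region, then the U1 3′ box.** The box directs end formation in place of a polymerase III terminator or polyadenylation signal.
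5. **Keep the export-tagged protein, with no nuclear localisation signal.** Protein and guide must share a compartment.
6. **Validate each spacer with active Cas13b.** A spacer that cannot support knockdown gives an uninterpretable negative. Cleavage does not, however, guarantee blocking.
7. **Measure recovery with inactive protein under both promoters.** Divide each normalised signal by that promoter's non-targeting control, so that cassette effects are not mistaken for protection.
8. **If everything stays flat, examine the guides by RNA FISH with Cas13b present.** Unbound U1 guides appear unstable. Export has been visualised only with CasRx, so it is worth checking here.
9. **Rank sites on the U1 results.** Record sites that were negative only in the old U6 table, and have not been retested, as unresolved.

Shielding from endogenous miRNAs has not been tested with this design. The ranking nominates sites, and the knock-in lines must establish their native role.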